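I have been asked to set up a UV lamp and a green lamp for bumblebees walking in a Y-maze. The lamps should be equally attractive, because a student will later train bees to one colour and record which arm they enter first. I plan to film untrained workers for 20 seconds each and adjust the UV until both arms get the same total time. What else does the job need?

Equal time needn't mean equal first entries. In walking honey bees, UV matched this way loses the first choice and catches up later. That isn't established for bumblebees, so I'll rescore my videos for first entry and second-by-second occupancy, allowing 70 to 100 workers to detect a 2:1 bias. The student should compare trained bees with equally exposed controls instead of 50:50 regardless. If both measures are balanced, I'll keep my settings. Otherwise, I'll calibrate on first entries across several intensity ratios and confirm both measures in fresh workers.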